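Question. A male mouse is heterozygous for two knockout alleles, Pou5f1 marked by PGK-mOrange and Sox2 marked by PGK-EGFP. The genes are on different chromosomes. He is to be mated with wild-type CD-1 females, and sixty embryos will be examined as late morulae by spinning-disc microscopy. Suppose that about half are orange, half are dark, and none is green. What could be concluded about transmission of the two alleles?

Model answer. Absence of a signal is being offered as evidence about inheritance, although the signal comes from within a developmentally controlled gene. Such an insert can remain weak until the surrounding gene is strongly transcribed. Local enhancers or chromatin are the probable explanation, though differences between fluorophores and cassettes may contribute.

The morula falls between the onsets of these two hosts. The orange count is consistent with normal transmission of the Pou5f1 allele, but the missing green says nothing about Sox2. It would be wrong to infer that the allele is lost, or kills early embryos. About half of both groups should carry it unseen.

The key is that PGK reporter detection must be predicted separately from each host's zygotic timing: around eight cells for Pou5f1, and the blastocyst for Sox2. Maternal stores and trace transcription don't count. With normal inheritance, the visible fractions are therefore 0.5 × 1 for orange and 0.5 × 0 for green, just as supposed.

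To test transmission, culture the embryos individually to about E4.5 beside noncarriers, image them again, and genotype them. There should then be roughly fifteen each of orange only, green only, both and neither. Only a deficit confirmed by genotyping would point to a real loss of carriers.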